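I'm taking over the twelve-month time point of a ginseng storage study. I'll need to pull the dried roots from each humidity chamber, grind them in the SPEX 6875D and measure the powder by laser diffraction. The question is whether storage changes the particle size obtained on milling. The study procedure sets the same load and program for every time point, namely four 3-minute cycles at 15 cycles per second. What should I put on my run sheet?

The procedure fixes 15 cycles per second for every time point, and particle size is itself the outcome being followed. That decides my settings.

I know that this rate is a handicap when someone wants very fine ginseng from this mill. The mean diameter comes out about twice what 10 cycles per second would give, and running longer doesn't win it back. If I were developing a program for maximum fineness, I would use 10.

Here, though, I need powders that can be compared across the months. Slowing the mill now could roughly halve the diameter, and that drop would look like an effect of storage. Adding cycles would also break the match with the other time points. Reproducing the prescribed treatment is what lets me answer the question.

My run sheet will list the study's load, vial type and cooling schedule, followed by its usual dispersion and sizing settings. I'll mill the roots from every chamber at 15 cycles per second for four 3-minute cycles and compare their diameters directly with the earlier time points.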